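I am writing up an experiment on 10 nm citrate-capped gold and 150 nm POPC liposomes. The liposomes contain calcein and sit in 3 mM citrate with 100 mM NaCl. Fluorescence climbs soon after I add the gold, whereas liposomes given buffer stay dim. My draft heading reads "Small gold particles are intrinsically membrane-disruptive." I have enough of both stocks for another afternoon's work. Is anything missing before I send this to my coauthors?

Every cuvette that leaked contained 100 mM NaCl as well as gold. This combination makes phosphocholine vesicles leak, yet in low salt the same particles bind and bend them with negligible release. Your control only shows that salt is insufficient alone, so it cannot support "intrinsically."

Spend the afternoon on four conditions: saline and sucrose, each with and without gold. Pass the liposomes through a size-exclusion column into buffered sucrose first. Match both media to the measured internal osmolarity, and hold citrate, pH and gold per lipid constant. Follow fluorescence, F, then lyse with Triton. Percentage release is 100 × (F − Fblank)/(FTriton − Fblank), where the blank is the gold-free sample in that medium.

If sucrose gives no release, try citrate buffer alone, with its own osmotic blank, to check that sugar is not shielding the bilayer. If gold again does nothing, change your heading to "Gold causes salt-dependent leakage." That finding still matters physiologically. Leave the mechanism open, since both bilayer stiffening by ions and particle aggregation remain possible.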